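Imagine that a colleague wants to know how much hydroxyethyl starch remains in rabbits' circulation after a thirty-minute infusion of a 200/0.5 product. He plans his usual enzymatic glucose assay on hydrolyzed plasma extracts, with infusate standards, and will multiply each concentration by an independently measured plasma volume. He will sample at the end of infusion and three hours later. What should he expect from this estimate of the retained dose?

A quick calculation could count starch that the assay cannot see as starch that has left the blood. Enzymatic detection covers only unsubstituted glucose. In pigs receiving a low-substituted starch, results can lie about a fifth below total-glucose results by the end of a half-hour infusion, with a gap remaining for at least four hours. Preferential clearance of lightly substituted material is the likely explanation.

For rabbits and this product, that is a risk of unknown size and timing. He should neither apply the pig figure nor assume that his first sample still matches the bottle.

I would have him measure total glucose, whose chemistry should make it less dependent on substitution. He can boil 0.5 ml of each hydrolysate in 5 ml of 0.6 M o-toluidine in acetic acid for 20 minutes, then cool it and read at 405 nm.

To validate it, he should compare both assays on a few rabbits' pre-dose, end-of-infusion and three-hour samples, beside cold plasma spikes of matching concentrations. Raised blanks or discordant spikes mean that interference or calibration needs attention first. Unless the post-infusion results then agree within his tolerance, he should calculate retention from total glucose at both times.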